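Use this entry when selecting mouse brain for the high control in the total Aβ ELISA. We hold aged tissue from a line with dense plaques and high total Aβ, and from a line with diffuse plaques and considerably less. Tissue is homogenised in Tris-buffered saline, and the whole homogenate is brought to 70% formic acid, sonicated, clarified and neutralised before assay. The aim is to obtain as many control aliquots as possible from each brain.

Formic acid is added to the whole homogenate before anything is spun out, so dense cores and diffuse deposits both dissolve and contribute to the reading. Plaque compactness can upset a ranking when aggregates are measured in a saline supernatant. There, cores pellet while fragments of loose deposits probably remain at 16,000 g and sediment at 100,000 g. This protocol makes no such separation, so total Aβ is the right basis for choosing.

1. Take the dense-plaque line with the higher total, because that is the quantity the assay measures.
2. Extract with the usual tissue-to-acid ratio and sonication, so that cores dissolve consistently.
3. Clarify and neutralise as usual, because debris and residual acid interfere with the immunoassay.
4. Run a dilution series to find a working dilution within the standard curve. Multiply extract volume by that factor and divide by aliquot volume to estimate the yield.
5. Aliquot and freeze the batch to avoid repeated thawing.

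No comparison of spin forces is needed, since the deposits have already been dissolved.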